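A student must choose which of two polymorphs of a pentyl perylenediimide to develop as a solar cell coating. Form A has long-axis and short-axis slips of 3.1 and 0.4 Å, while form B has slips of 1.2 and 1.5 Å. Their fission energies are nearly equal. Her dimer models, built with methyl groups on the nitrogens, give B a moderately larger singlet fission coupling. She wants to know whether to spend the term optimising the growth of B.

**Question 1. What should she examine before committing?**

She should look for side-chain atoms over the partner's π core in each complete crystal dimer. Form A has the large long-axis and small short-axis slip that favours such contacts, and methyl removes them. Its coupling could be wrong by up to about twofold, while B is probably less affected. Since rates scale with the coupling squared, she could be choosing the slower form.

**Question 2. Would matching results from hydrogen caps settle the matter?**

They would not, because both caps omit the same contacts. Matching excitation energies are no help either, as they say little about interactions between molecules. A fixed correction also fails, because chains can raise or lower the coupling.

**Question 3. How should she reach a decision?**

She should keep the packing fixed and retain each chain through its contacting atoms, with at least ethyl, oriented as in the crystal. Evidence that ethyl suffices is thin, so she should compare its coupling with full pentyl at an affordable level and lengthen it if they disagree. She should favour a form only if its lead clearly exceeds the remaining truncation error.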